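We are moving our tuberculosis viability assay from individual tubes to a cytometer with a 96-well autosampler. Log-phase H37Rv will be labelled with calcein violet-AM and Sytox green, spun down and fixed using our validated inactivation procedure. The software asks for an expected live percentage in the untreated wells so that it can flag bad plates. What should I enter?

Enter 90–95% calcein-only provisionally, with 0–5% Sytox-only. Healthy cells take up calcein well and keep their staining when fixed. A cautious-looking 60–70% would pass plates with misplaced gates or old cultures, whose cells turn double-positive.

Build new gates on this instrument. Let unstained wells define calcein positivity, then stretch the live polygon's Sytox edge around the main cluster in dual-stained, untreated wells. Otherwise, normal green background may be scored as damage. The range comes from just one laboratory, so confirm it on a plate of fresh and heat-killed mixtures.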